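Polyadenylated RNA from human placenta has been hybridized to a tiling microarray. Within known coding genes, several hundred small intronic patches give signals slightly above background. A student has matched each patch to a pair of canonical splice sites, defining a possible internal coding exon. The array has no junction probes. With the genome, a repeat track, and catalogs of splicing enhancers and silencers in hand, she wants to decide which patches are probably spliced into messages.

**1. Why is it insufficient to tally motifs under each patch?**

A tally mixes the signature of an exon with the composition of its region. Spliced exons typically form a local peak in enhancers and a local trough in silencers, while pseudo-exons mostly continue the surrounding pattern. This is a property of the sequence, so it also applies to candidates found by hybridization. Each patch needs its own introns as a baseline, above all for silencers.

**2. What should she compute?**

She should choose hexamer catalogs merged from several sources and work on the gene's sense strand. Using the splice sites as boundaries, she extracts the exon minus 3 bases at each end, upstream intron positions −120 to −21, and downstream positions +7 to +106. The gaps keep splice signals out. Exons below 46 bases and introns below 126 get a warning, since reliability there is unknown.

For each catalog, she searches the segments individually and labels every base as covered or uncovered. The covered share is De for the exon and Di for the two flanks together. The exonic relative abundance is (De − Di) / max(De, Di), defined as zero when both vanish. For example, silencer coverage of 0.10 gives −0.5 against flanks at 0.20, but zero against flanks at 0.10.

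**3. How should she interpret the values?**

Positive enhancer and negative silencer values support splicing. Correct code should place annotated exons around +0.25 and −0.4 on average, with repeat-free pseudo-exons close to zero. Thresholds of +0.14 and −0.22 are starting points for cross-validation. She can merge both values with splice-site strength by logistic regression, but must check on held-out examples that this beats exon-only scoring, as the benefit is not established.

Patches in antisense Alu elements require Alu pseudo-exon controls, because those repeats are low in silencers regardless of splicing. Faint patches may also be young or seldom-included exons with muted contrast, so a middling value leaves the question open.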